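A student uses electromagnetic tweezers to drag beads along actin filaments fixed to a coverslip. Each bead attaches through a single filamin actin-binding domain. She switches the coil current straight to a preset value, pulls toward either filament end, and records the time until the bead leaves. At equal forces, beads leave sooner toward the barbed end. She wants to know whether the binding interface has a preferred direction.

**Why do equal final forces leave her question open?**

The bond also experiences the rise to that force. A sudden rise may alter how it breaks and create an asymmetry absent under gradual loading. More beads would only measure that effect more precisely.

**What should she measure?**

She should ramp the current so that force climbs from zero at about 5–6 pN/s, using the same preparation in both directions. From the rupture forces, she obtains the probability density p(F) and the fraction S(F) still attached at F. With the actual loading rate r(F) just before rupture, the unbinding rate is k(F) = r(F)p(F)/S(F). She should bootstrap confidence intervals and include a protein known to be asymmetric under ramps, so that a null result means something.

**How should she interpret the two assays?**

She should superimpose their rates for each direction separately. Where they agree, switching remains usable. Where they diverge, she should describe the asymmetry as protocol dependent and try several current rise times. The precedent is a single dynein fragment in an optical trap, and no safe rise time is established.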